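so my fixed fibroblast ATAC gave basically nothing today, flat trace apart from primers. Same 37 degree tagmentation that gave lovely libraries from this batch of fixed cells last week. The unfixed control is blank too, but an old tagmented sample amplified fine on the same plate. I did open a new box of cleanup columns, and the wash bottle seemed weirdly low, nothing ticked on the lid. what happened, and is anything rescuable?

Most likely nobody added ethanol to the new wash concentrate, so your DNA washed off the columns. The blank unfixed control argues against fixation, and the old sample clears the PCR.

To confirm, clean up some ladder with the suspect wash and with properly made wash, then run both on a gel. If both fail, suspect the binding buffer or columns. If both work, try fresh Tn5 and tagmentation buffer.

If you kept the wash flow-through, your DNA may be in it. Add five volumes of binding buffer, load a fresh column, wash with good buffer and amplify. Any uncleaned reaction is also fine to use. Otherwise, re-tagment from your fixed cells, as extra cycles won't help.

Add the ethanol stated on the label and tick the lid before anyone else uses it.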